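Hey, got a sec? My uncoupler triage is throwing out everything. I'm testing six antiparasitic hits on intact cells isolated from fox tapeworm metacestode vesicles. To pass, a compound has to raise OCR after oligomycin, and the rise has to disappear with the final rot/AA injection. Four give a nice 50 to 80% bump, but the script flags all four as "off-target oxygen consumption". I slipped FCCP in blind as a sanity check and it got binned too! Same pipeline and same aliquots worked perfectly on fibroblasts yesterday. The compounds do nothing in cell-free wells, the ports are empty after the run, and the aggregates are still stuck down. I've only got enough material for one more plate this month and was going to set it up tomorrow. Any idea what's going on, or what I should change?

I'd suspect the pass rule first. Intact Echinococcus multilocularis germinal layer cells can respond to uncouplers yet show no response to rot/AA, so your rule can reject real uncouplers, as it did FCCP. The remaining OCR can't be assumed to be non-mitochondrial or off-target.

Before using that last plate, plot the raw FCCP and vehicle traces. If vehicle wells don't drop after rot/AA, remove that criterion and any rot/AA subtraction. Using the readings on either side of the compound injection, calculate (OCR after - OCR before) / OCR before for each well, checking that the post-oligomycin rate is well above cell-free background. Compare hits with vehicle and FCCP. That may rescue your existing data.

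The insensitivity is unexplained and not widely confirmed, so check for incomplete inhibition too. A trace that is still falling suggests you need more time, while a partial drop may call for more inhibitor. Keep the aggregates small and even, and leave out serum and BSA.

Only run tomorrow once you've checked this, and postpone if you can't. I'd give 1.5 µM oligomycin, then vehicle, FCCP (about 0.4 to 0.5 µM unless you've titrated it) or the four hits, in at least four wells each. Spend spare wells on more doses, since hits may peak several times higher than FCCP. Finish a few vehicle and FCCP wells with 2 to 5 µM each of rotenone and antimycin A or vehicle alone, reading for 45 to 60 minutes. That last control matters because uncoupled respiration can fade by itself and mimic inhibition. You can also try azide at 10 to 20 mM in port D to block complex IV.

Above all, save some cells to check membrane potential. Treat for an hour with 10 µM hit, FCCP or vehicle, add 0.1 µM TMRE for 30 minutes, wash, and image about 30 aggregates per condition, dividing integrated fluorescence by area. Higher OCR plus lower fluorescence is your new pass rule. Keep all four hits in play, and aim for three independent preps as material allows.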